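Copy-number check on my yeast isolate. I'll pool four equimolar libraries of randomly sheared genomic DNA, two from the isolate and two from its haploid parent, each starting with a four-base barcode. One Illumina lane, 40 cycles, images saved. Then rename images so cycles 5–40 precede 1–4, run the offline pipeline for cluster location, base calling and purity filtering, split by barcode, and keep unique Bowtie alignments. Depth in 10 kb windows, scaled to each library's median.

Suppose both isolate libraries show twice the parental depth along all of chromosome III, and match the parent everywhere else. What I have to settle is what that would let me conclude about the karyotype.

The isolate carries twice as many copies of chromosome III, relative to its other chromosomes, as the parent does. In a haploid this means disomy III, with no other copy-number change detectable at roughly 10 kb resolution.

Reordering the images lets clusters be located on diverse genomic sequence while keeping the barcodes for sorting. Any remaining barcode-related loss would affect a library's total reads without singling out one chromosome, and median scaling removes it. Chromosome III is only about 3% of the genome, so it barely shifts that median. The parent controls for mappability, and both libraries agree. Doubling along the entire length supports a whole extra chromosome.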